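What do you actually measure when you subtract a drugged sample from its control? Take aminooxyacetate, used to inhibit an enzyme that makes hydrogen sulfide. Bacteria given it can release more gas, probably because it also hits enzymes that use sulfide up, while other producers carry on.

Or take fucoidan, which blocks receptors that macrophages use to swallow coated particles. At high doses without serum, it can increase uptake of bare particles, so blockade may be hidden. Nobody knows why. These cases share a piece of arithmetic: two effects arrive as one number.

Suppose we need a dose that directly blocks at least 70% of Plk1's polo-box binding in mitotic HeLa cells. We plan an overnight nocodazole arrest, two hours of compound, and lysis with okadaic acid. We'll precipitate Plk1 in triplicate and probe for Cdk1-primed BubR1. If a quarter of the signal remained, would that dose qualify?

Here is another subtraction, and it will absorb any other process that the drug disturbs. Our band corresponds to the gas or the swallowed particles, and the overlooked process is the phosphorylation that lets BubR1 dock. In my first examples, the extra effect opposed the intended one. Here it would add to it. Halve the docking sites, block half the remaining binding, and you have a quarter left from a dose that misses your goal.

BubR1 can indeed suffer indirect losses of a third to over half, probably because inhibiting Plk1 lowers Cdk1 activity. You can't count on nocodazole or okadaic acid to prevent that. It isn't seen consistently across labs, so check.

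Read out self-primed PBIP1/CENP-U instead. Divide its slow, phosphorylated band by bait, and express that relative to vehicle. If the shifted form dwindles in the input, treat more briefly. Finally, run a verified compound-resistant bait that retains phosphopeptide binding. Accept the dose if recovery is 0.3 or less on wild type and near 1 on the resistant bait.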